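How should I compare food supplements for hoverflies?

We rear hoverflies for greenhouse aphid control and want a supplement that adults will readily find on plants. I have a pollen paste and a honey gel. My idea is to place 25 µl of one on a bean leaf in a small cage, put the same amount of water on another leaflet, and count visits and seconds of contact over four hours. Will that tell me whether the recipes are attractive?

Best answer: It will only tell you whether they beat water. Your supplements are also raised, moist objects that stay put while water disappears. Some flies visit and linger on plain agar far more than on water, occasionally about as much as on food. That evidence is limited to laboratory Drosophila suzukii, and the cue responsible is unknown, so build in a check for hoverflies.

1. Prepare a lasting blank by heating agar in water until dissolved. Leave out sweeteners, colouring and preservatives. Place 25 µl on the leaf once it has cooled enough to avoid damage, and let it gel.
2. Try it in empty cages. Somewhere around 1–2% is a sensible but unvalidated start. You want a bead that matches the supplements in size and stands for four hours.
3. Most importantly, give pollen versus agar, honey versus agar, agar versus water, and pollen versus honey their own cages. Agar versus water reveals how much interest a foodless bead earns. Consider an extra water comparison for any supplement that dries early.
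4. Use opposite leaflets, assign sides at random, and provide a separate drinker. If your stock includes different seasonal forms, test them apart.
5. Write down drying times, but keep watching the same places, because dried food can still be eaten.
6. Treat each cage as one replicate. Apply a paired test to visits and model contact time separately, since it reflects staying. Present supplement-to-agar ratios with confidence intervals, then rerun everything for the interval before drying.
7. Keep each pairing's results apart. Interest in agar depends on what sits beside it, so pooled blanks and chained ratios mislead.

Should agar outdraw water while a supplement fails to outdraw agar, you have no demonstration that the recipe adds attraction. It could still encourage feeding, and a nonsignificant difference does not make the two equal. Whether hoverflies find it across a greenhouse requires a separate test.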